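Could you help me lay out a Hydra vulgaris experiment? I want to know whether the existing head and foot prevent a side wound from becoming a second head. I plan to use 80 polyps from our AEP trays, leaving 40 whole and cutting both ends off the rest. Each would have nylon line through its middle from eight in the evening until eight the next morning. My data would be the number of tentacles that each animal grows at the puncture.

Tentacles appear at a puncture when the injured tissue switches on Wnt pathway genes and then goes on to build oral structures. The first event does not guarantee the second. Basel, 105 and AEP all induce those genes after 12 hours of impalement, but with head and foot removed, only Basel and 105 produce ectopic structures. AEP may have stronger inhibition in its body column, or a weaker or shorter wound response.

Your AEP animals would therefore leave both groups without ectopic tentacles, and you might conclude that removing the ends makes no difference. The change that matters most is to obtain Basel. Strain 105 also makes lateral heads, but Basel is known to show the very contrast you are after.

1. Divide 80 Basel polyps between your two groups, with a few spares to cover exclusions.
2. Cut the head and foot from each animal in one group, and leave the other group whole.
3. Push 0.3 mm fishing line transversely through the middle of each body column. Pierce each trimmed animal immediately after cutting it.
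4. Keep your overnight schedule, giving every polyp 12 hours on the line. Immediate withdrawal yields fewer tentacles.
5. In the morning, exclude animals that have healed around the line, and release the rest into culture medium.
6. On day four, count ectopic tentacles at the puncture, keeping them distinct from those of the head regenerating at the oral cut.
7. Report the counts per animal and the fraction responding in each group.

Expect ectopic structures in the trimmed group and none in the whole animals. Early Wnt expression cannot stand in for these counts, because Basel induces the genes with or without its ends. Request Basel now, and set the date once you have enough polyps for both groups.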